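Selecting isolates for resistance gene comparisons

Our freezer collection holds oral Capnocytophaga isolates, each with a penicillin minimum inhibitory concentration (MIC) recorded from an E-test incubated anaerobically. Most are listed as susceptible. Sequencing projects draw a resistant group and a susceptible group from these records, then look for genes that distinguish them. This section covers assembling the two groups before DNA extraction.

1. Treat every susceptible label as provisional. Strips can underestimate penicillin MICs in these organisms, and resistant isolates hidden among the controls make a real resistance gene look irrelevant.
2. Retest all candidates by agar dilution, above all the susceptible ones. Checking only the resistant group cannot uncover missed resistance.
3. Use Brucella agar containing 5% sheep blood, hemin, vitamin K and twofold penicillin dilutions across the breakpoint. Apply about 100,000 colony-forming units per spot, since inoculum affects the endpoint, and run reference strains to verify the plates.
4. Read at 48 hours of anaerobic incubation. Wait longer only if drug-free controls grow poorly, so that readings stay comparable.
5. Assign groups from the agar results, keeping the same breakpoint. Flag isolates within one dilution of it, because ordinary variation can switch their category.
6. Record how many labels changed. Half or more of the resistant isolates may have been mislabelled, but the evidence for that size is slight, and your own count is the better guide.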